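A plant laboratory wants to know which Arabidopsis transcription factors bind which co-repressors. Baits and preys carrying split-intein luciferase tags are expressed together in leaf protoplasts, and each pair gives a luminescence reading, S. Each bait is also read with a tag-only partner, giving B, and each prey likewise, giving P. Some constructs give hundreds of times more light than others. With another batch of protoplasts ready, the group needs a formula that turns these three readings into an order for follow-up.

The light from two proteins that do not bind can grow much less than proportionally with B × P. A useful score has to allow for this.

Start with chance encounters. B and P reflect how much of each partner is available, so ideal mass action predicts background proportional to their product. Cells and reporters need not behave ideally, so leave the exponent open:

background = k(B × P)^β.

Let binding multiply this background by a factor F, the quantity we want. Then S = F·k(B × P)^β, and the obvious ratio becomes

S/(B × P) = F·k(B × P)^(β − 1).

Expression cancels only when β is one. If β were one half, a pair with a hundredfold larger product would score ten times lower for the same F. Division would trade a bias toward abundant proteins for a bias toward scarce ones.

Instead, take base-ten logarithms, write α for log k, and solve:

log F = log S − α − β·log(B × P).

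Non-binders have F = 1, so they supply both unknowns. The procedure follows.

1. Assemble dozens of pairs unlikely to bind, spanning the candidates' range of B × P. Include unrelated proteins, since these regulators may share partners.
2. Measure them with the candidates, known binders and all tag-only controls in one experiment.
3. Fit log S = α + β·log(B × P) to the negatives alone. Including binders would pull real signal into the background estimate.
4. Rank candidates by log F. Zero is expected background, and one is ten times that.
5. Cut at the negatives' 95th percentile for roughly 95% specificity, and flag candidates outside the fitted range.

The power law is an assumption to test in protoplasts. Hold some negatives out of the fit and confirm that their scores form a narrow, level band against log(B × P). Finally, tag geometry can hide binding, so a low score does not exclude it.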